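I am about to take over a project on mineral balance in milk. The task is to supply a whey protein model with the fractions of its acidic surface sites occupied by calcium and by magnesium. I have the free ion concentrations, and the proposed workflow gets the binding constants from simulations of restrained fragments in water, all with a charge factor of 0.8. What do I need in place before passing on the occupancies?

I need a trustworthy ratio of binding constants, and identical scaling doesn't ensure one. For acetate in water, 0.8 can shortchange calcium while getting magnesium about right, skewing that ratio roughly threefold. My sites could therefore look too rich in magnesium. First I'll test both ions against measured acetate affinities using our settings, then retune whichever fails. For underbound calcium, I'll start with 0.85 for its system, though better accuracy in proteins is unproven. If retuning changes the occupancies appreciably, I'll deliver both sets with the acetate results attached.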